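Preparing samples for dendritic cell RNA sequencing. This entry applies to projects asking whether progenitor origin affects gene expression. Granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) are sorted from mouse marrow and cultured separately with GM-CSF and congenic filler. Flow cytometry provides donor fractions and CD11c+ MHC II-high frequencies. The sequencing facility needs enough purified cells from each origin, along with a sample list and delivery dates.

Run the cultures for three weeks, and include both origins at the late harvest.

1. Seed 500–1,000 progenitors with 50,000 filler cells per well, replacing half the GM-CSF medium every three to four days to sustain them.
2. Collect an MDP sample around day 7, near its dendritic cell (DC) peak. A routine harvest then would leave the GMP libraries short of material, because GMP-derived DCs peak after week two.
3. Collect GMP-derived DCs around days 16–21. This estimate draws on a single laboratory, so pilot days 7, 14, 17 and 21, maximizing live cells × donor fraction × DC fraction among donor cells.
4. Collect MDP-derived DCs on that same late day, allowing extra wells because they are past their peak. Comparing peak with peak confounds ancestry with culture age, and by day 21 the two transcriptomes are nearly alike.
5. Harvest by gentle pipetting and sort live donor CD11c+ MHC II-high cells. Late GMP-derived DCs are mainly CD32b-positive, but late MDP-derived DCs express it too, so it cannot establish origin.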